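Microbiologists reasonably expect Campylobacter with damaged flagella to clump and sink poorly. In plain broth, however, a partly impaired mutant can keep pace with its parent. The difference emerges when a little detergent is added, possibly because sticking together becomes harder.

Worm researchers have a similar expectation of lamin, the meshwork lining the nucleus, which becomes extractable as meiosis starts. Mutants lacking some of its phosphorylation sites still extract normally, although their lamin fails to move inward. The phosphorylation that remains may be all that extraction requires.

Each test awards full marks for partial function, so a sizeable deficit leaves little trace.

Exercise

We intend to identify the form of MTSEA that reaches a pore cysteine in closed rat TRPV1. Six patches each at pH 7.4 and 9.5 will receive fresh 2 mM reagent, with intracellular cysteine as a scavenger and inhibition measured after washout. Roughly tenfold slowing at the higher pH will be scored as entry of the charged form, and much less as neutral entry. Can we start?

Solution

The scoring rule expects output to fall in step with input, yet tests this from one lavish starting level, where even a remnant may sustain the response. Charged MTSEA matches the flagella or the phosphorylation, and the rate matches settling or extraction. A small slowing would be scored as neutral entry even if the charged form did everything.

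Revise the plan first. Modification by millimolar MTSEA can run near its maximum, apparently held back by a slow conformational change. Tenfold less charged reagent may then slow it just twofold, while a more reactive thiolate need not help. This is known from only one site, so measure the dependence at yours. Add 0.1 mM at both pH values, and calculate each form's concentration C from the measured pH and a pKa of 8.5. Fit τ = τmin(1 + K/C), where τmin is the intercept and K the half-maximal concentration. Replace the tenfold rule with a test of which form places all four conditions, correctly ranked, on one rising line against 1/C.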